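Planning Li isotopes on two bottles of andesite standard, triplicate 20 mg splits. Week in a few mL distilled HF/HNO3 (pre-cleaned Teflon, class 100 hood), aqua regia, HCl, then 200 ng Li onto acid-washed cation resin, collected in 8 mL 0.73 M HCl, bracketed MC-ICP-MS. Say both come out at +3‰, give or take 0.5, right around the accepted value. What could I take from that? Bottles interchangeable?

Let's follow the lithium through. HF opens the silicate, but also makes calcium and magnesium fluorides that can trap lithium. With only 20 mg of rock, followed by aqua regia and HCl, we should redissolve those, and clear solutions would support that.

The resin separates isotopes as well as elements, with lithium-7 eluting first, so losing even a percent or so of the peak could matter. Both bottles could share that bias, but landing on the accepted value would then require a compensating error. That is unlikely across six splits.

Acids, Teflon and resin can also contribute lithium. Against 200 ng, we would need about 2 ng of blank, offset by 50‰, to shift the result by 0.5‰. Distilled acids and cleaned materials should put us well below that.

So we can take the result at face value: the procedure reproduces the accepted δ7Li, and the bottles are indistinguishable at about 0.5‰ for 20 mg portions. We can use them interchangeably as lithium isotope standards at that precision and sample size. This doesn't establish matching lithium concentrations or agreement for other elements.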